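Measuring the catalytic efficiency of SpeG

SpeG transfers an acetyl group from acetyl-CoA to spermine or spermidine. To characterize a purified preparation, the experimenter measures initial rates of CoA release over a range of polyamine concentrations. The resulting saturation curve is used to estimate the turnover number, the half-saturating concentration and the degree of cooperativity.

Keep the test polyamine in every enzyme dilution, pre-incubate at each test concentration until longer waiting no longer changes the rate, and start with acetyl-CoA. Polyamine also binds an allosteric site between subunits, which may prime SpeG. Adding polyamine-free enzyme last can understate efficiency roughly a thousandfold and make an otherwise hyperbolic spermine curve sigmoidal. The evidence is mainly for staphylococcal SpeG, and other assay conditions may contribute to the gain. Therefore, compare primed and unprimed enzyme under otherwise identical conditions, and report the order of addition.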